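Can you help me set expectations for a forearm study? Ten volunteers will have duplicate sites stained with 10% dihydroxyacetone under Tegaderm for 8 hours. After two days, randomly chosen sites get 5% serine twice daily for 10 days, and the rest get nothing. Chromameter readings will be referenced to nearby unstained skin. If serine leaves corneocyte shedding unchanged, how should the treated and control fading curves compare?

I first ask whether serine could remove colour without removing cells. The stain consists of melanoidins covalently attached to stratum corneum proteins, and serine is neither an oxidising bleach nor an effective reducing agent, so appreciable decolourisation seems implausible. It could instead brown with leftover dihydroxyacetone, but after two days little should remain unreacted.

Next I consider what else differs between sites. Only the treated ones receive liquid and handling, and hydration can alter light scattering in a way that an untreated reference patch won't cancel. I would expect a small, mostly transient offset against a strong stain, especially if readings precede each application. Rubbing or the vehicle could also loosen cells, so attributing any faster fading specifically to serine would need a vehicle control, but that would be a real change in shedding.

With shedding unchanged, I expect the treated and control curves to overlap within measurement noise. Expressed relative to each site's colour just before treatment, both should fade substantially over the ten days and approach unstained skin roughly two to three weeks after staining. Volunteers will differ, but the paired differences in fading rate and half-fading time should centre on zero.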